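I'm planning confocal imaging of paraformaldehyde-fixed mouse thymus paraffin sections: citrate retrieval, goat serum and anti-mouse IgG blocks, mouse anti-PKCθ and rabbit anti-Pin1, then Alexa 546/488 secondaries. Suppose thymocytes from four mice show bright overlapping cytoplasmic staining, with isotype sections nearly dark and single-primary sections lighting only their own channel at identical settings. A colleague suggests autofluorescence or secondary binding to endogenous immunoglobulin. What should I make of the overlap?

Autofluorescence comes from the fixed tissue itself, so it appears whichever antibodies are applied. Likewise, an anti-mouse secondary that binds endogenous immunoglobulin does so whether or not the specific primary is present. Both are reasonable things to consider in mouse paraffin sections, but either would have to show up in your isotype controls, which contain the same tissue and secondaries and are imaged at the same settings.

Those sections are nearly dark, so neither source can account for the bright staining. The single-primary sections agree: the rabbit-only section has no signal in the mouse channel, and each primary lights only its own channel, which also excludes appreciable bleed-through or secondary cross-reaction.

You can therefore read the overlap as primary-dependent staining for PKCθ and Pin1 in the cytoplasm of the same thymocytes, reproduced across four mice. Report it as cytoplasmic colocalization at confocal resolution, meaning a shared location rather than demonstrated binding, and show the control panels beside the double stain to answer your colleague.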